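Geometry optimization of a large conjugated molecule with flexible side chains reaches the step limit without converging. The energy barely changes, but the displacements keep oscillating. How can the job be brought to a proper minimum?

The optimizer is most likely overshooting along very soft side-chain torsions because its approximate Hessian is poor. Restart from the lowest-energy geometry with calculated force constants and smaller steps. In Gaussian, use Opt=(CalcFC,MaxStep=5,MaxCycles=200) with Int=UltraFine. The finer grid also addresses the next likeliest cause, numerical noise on a flat surface. Simply allowing more steps rarely stops an oscillation.

Animating the last twenty steps is the quickest diagnosis. A chain rocking back and forth points to a soft torsion, so add RecalcFC=10 if the restart stalls, or freeze that dihedral, converge the rest and release it. Tiny, erratic movements suggest noise, so keep the SCF tight and, if you use implicit solvent, try converging in the gas phase first. If an angle is approaching 180°, the internal coordinates may be at fault, and Opt=Cartesian is worth trying.

Should the Hessian be too expensive, preoptimize with GFN2-xTB or take force constants from a cheaper level. A CREST conformer search is also useful, since flexible chains have many minima. If you only need the properties of the conjugated core, shortening alkyl chains to methyl often removes the problem.

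Finish with frequencies at the same level and grid as the optimization. If an imaginary mode remains, displace along it and reoptimize. Converged forces and all real frequencies are usually sufficient, even when the displacements narrowly miss their thresholds.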